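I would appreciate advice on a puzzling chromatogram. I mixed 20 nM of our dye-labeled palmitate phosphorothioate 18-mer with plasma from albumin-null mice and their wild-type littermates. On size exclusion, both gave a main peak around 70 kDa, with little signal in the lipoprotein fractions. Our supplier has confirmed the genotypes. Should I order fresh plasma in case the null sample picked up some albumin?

Such traces can arise because the phosphorothioate backbone binds other albumin-sized proteins, so this peak does not demonstrate albumin contamination. Histidine-rich glycoprotein (HRG) is scarce but binds tightly enough to outcompete lipoproteins. Before reordering, measure Kd for HRG, transferrin, albumin, HDL and LDL, with and without palmitate. Measure their binding-site concentrations C in each plasma, calculate w = C/Kd, and estimate shares as w/(1 + Σw). Sum these by elution window. HRG remains an unconfirmed carrier, so deplete it and add it back to see whether the peak falls and returns.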